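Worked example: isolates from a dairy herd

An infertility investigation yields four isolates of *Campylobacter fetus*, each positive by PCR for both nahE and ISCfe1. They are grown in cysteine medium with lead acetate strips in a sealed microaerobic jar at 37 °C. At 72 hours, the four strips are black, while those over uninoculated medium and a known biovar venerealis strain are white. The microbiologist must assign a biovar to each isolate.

All four can be reported now as biovar intermedius, with the method and the 72-hour reading time stated. Timing becomes a concern when a test isolate's strip is still white, because about a fifth of intermedius isolates have not produced detectable H₂S by then. Such cultures need a five-day reading, followed by L-cysteine transporter PCR if they stay negative. Here, every test strip has already blackened, the controls are clean, and the subspecies is established. Further incubation could not change the assignment, so the standard reading completes the test.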